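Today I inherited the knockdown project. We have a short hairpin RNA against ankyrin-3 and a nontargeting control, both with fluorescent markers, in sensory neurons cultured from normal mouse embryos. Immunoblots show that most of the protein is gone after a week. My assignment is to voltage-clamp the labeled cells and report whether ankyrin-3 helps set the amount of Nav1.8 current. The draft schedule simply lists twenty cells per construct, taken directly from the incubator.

That schedule could give me identical currents despite an excellent knockdown. Losing ankyrin-3, like displacing it with a peptide, lowers sodium conductance mainly once neurons are sensitized. The likely reason is that protein kinase A sends additional channels to the surface and ankyrin keeps them there. More resting cells would hardly help.

I will cross both constructs with stimulation, giving most cells to the stimulated pair. Once knockdown is established, I will apply 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording, one coverslip at a time, with equally brief sessions for each construct. I will record cells under 30 µm in 500 nM tetrodotoxin and divide peak current density by its driving force, Vtest − Vrev, to get conductance.

Support for this dependence is narrow, so I need to see stimulation raise conductance in my own nontargeting controls. Total sodium conductance is the easiest pilot readout. My answer will come from the culture-adjusted difference between stimulated groups. If the controls never sensitize, a flat result leaves the question open.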